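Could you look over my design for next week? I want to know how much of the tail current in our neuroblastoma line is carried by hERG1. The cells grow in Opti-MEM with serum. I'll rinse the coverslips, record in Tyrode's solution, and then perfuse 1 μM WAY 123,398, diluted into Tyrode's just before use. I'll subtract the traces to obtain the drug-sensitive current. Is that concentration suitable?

Use 1 μM as planned. Freshly diluted in recording saline, it blocks about 90% of hERG1 current, and those are your conditions.

The dose becomes a problem when it is carried over into culture experiments. After just 15 minutes in Opti-MEM at 37°C, it blocks far less, so an assay in medium needs block checked with incubated drug. Your cells grow in medium, but they are rinsed before recording and the drug only ever meets Tyrode's. You have no need for an incubation comparison, and raising the concentration would risk bringing related EAG channels into your difference current.

Obtain a stable baseline first. A workable protocol is 10 seconds at 0 mV followed by a step to −120 mV to measure the tail. Perfuse the drug until the response levels off, repeat the protocol, and subtract the treated trace from the baseline. Keep the vehicle the same in both solutions. Since a little hERG1 current remains unblocked, report the difference as WAY-sensitive current, and go ahead with the recordings.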